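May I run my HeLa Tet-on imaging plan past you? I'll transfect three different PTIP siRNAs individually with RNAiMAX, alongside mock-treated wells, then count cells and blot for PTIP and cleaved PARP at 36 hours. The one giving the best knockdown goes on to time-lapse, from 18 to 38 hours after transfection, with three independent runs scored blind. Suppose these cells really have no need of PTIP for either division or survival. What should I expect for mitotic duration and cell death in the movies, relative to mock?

If PTIP is dispensable, its loss will not alter division or survival, so any difference from mock must come from something else the siRNA does. The main candidate is seed-mediated silencing of unintended transcripts, which mock wells do not control for and which choosing the best knockdown does not exclude. Repeating the movies with the same sequence would simply reproduce it.

To change the outcome, however, that sequence would have to reduce a mitotic or survival protein enough to matter within 38 hours. Most off-target repression is modest, roughly twofold or less, and although some sequences do disturb mitosis or kill HeLa cells, a strong early phenotype is the minority outcome. The 36-hour counts and cleaved PARP blots also cover nearly the same period as the movies, so substantial toxicity should show up beforehand, typically as one siRNA differing from the other two. A small timing change could escape that check. Lipid and illumination stress should affect both groups similarly, provided the mock receives RNAiMAX.

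The expected result is therefore that mitotic duration and cell death will be close to mock. As rough estimates, most cells should take 40 to 60 minutes from nuclear envelope breakdown to anaphase, with a few percent dying in either group. If a clear difference does appear, it should be tested with a second effective siRNA or an siRNA-resistant rescue before being attributed to PTIP.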